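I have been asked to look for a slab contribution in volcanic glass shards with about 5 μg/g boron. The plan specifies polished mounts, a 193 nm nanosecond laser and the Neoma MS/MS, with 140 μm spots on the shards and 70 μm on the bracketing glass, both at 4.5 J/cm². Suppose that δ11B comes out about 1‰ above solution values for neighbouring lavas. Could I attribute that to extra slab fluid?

The unknowns would be sampled over four times the area of their calibrant. A standard records the instrument's error under its own conditions, and away from those conditions some error may go uncorrected. The solution values would not share it.

I might argue that extra plasma loading lowers δ11B, as on older instruments, making any excess conservative. But on this setup carbonates shift upwards when their beam is wider than the glass's. That shift varies with material, and the suggested cause, coarser aerosol, is untested, so for silicates I can only suspect it. Still, my slab signal could be entirely analytical.

Before interpreting anything, I will bring shards and standard within 10 μm of each other, at the same fluence, repetition rate and mode. I will match diameter regardless of ablated mass, since that works best for carbonates, and matched settings are accurate for silicates too. To test the original plan, I will run a homogeneous silicate in triplicate at 50, 70 and 140 μm against glass at 70 μm. I will trust an excess only if it survives matched beams, with a low-boron secondary standard reading correctly.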